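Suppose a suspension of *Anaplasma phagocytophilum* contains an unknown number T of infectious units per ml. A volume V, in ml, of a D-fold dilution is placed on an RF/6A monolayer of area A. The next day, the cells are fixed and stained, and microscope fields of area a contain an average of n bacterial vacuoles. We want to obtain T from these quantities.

Simply scaling n up to the whole well would understate T, by roughly fourfold for an untreated plate fixed at 26 h.

To see why, start with the TV/D infectious units delivered. Each founds one vacuole, and vacuoles do not merge, so a field initially holds P = (TV/D) × (a/A) primary vacuoles.

From about 18 h, vacuoles release their contents asynchronously. If L primary vacuoles are lost per field and S secondary ones are counted, then n = P − L + S. A single count reveals neither L nor S, and both change with time, so no fixed multiplier recovers P.

We must therefore keep both terms at zero. Both arise from exocytosis, which requires bacterial protein synthesis. Inhibition must begin after vacuoles become countable but before they empty. Accordingly, add chloramphenicol to 105 µM at 16 h and retain it until fixation at 24–26 h. Now n = P, giving **T = n × (A/a) × D/V**.

The onset is known for just one strain in this host. Elsewhere, locate it by passing hourly supernatants onto fresh cells, and add the drug about two hours beforehand.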